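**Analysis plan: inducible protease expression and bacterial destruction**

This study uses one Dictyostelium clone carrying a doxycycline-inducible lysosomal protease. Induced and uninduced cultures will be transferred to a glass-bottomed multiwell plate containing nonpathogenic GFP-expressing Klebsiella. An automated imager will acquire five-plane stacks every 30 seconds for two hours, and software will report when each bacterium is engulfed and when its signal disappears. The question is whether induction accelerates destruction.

**Baseline.** The uninduced reference will be deliberately slowed, since sparse cultures clear the signal within 3–5 minutes and leave little scope for improvement. Uninduced cells will first be assayed after growth to 0.7, 2, 3.5 and 5 × 10⁶/mL. The lowest density yielding median survival of 15–20 minutes with normal motility and ingestion will be locked for both arms. This pilot is required because evidence for the slowing comes from one amoeba–bacterium pairing.

**Matching.** Inocula will be adjusted for each arm's doubling time, because slower growth after induction would leave the reference denser and could mimic a benefit.

**Endpoint.** Eight independent runs will each contribute about 30 bacteria per arm. Kaplan–Meier curves will begin at engulfment, with tracks that end while fluorescent censored. Each run supplies one replicate, calculated as 100 × uninduced area / induced area under the curves over 0–75 minutes. Scores exceeding 100 indicate acceleration.

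**Validity.** We will verify slow references, similar phagocytosis and macropinocytosis, and no association between scores and density mismatches. Conclusions will be restricted to dense cultures.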